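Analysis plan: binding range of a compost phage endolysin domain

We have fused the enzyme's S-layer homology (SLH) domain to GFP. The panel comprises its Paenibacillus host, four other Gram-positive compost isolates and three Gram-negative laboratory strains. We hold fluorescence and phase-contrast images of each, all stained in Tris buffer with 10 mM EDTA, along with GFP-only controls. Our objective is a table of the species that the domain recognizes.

These images record probe retained by whatever surface survives the staining buffer. EDTA releases lipopolysaccharide and disrupts S-layers, so a recognized species can appear dark because its ligand was removed. All dark species will therefore be entered provisionally as unresolved.

We will divide a fresh culture of every strain and stain it with and without 10 mM EDTA, holding everything else constant. Gram-negatives will be included, since lacking the usual peptidoglycan-anchored ligand does not exclude binding elsewhere. Only cells intact under phase contrast will be scored. Unexpected positives will be checked against GFP alone and a binding-site mutant confirmed not to label the host.

Untreated cells will define the binding range. Signal confined to untreated cells will count as EDTA-sensitive binding, signal in both portions as consistent with an anchored ligand, and a gain with EDTA as suggesting masked or occupied sites. Only strains dark in both will be reported as showing no detectable binding.

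How often EDTA hides binding is unknown, so we will report both results for every strain.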